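To learn what a wall polymer does for Staphylococcus aureus in serum, microbiologists try to block its accumulation. Targocil seems suitable, since it stops growth in broth. In serum, however, the polymer can increase despite much larger doses, for reasons unknown.

Parasitologists meet something similar. Concentrations that paralyse cultured heartworm larvae may leave those recovered from animals moving, probably because culture produces weaklings. Both artificial tests overstate what a challenge will achieve in more natural circumstances.

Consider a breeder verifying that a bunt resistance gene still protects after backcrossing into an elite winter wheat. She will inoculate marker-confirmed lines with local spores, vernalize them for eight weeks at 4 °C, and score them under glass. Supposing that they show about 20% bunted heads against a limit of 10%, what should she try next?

Her test also swaps real surroundings for convenient ones, which tends to exaggerate vulnerability. The spores correspond to the drug and the indoor regime to the culture, so she might discard a successful transfer. Changing the inhibitor helps with the bacteria, but her challenge must remain the local fungus. It is the setting that must change.

A field cutoff of 10% is unreliable after long constant chilling, which probably weakens certain resistances. She should sow the lines and both parents outdoors in autumn, using the same spore batch, with at least two randomized blocks for two seasons. Another greenhouse run cannot settle it. The failure stays unconfirmed unless field incidence repeatedly exceeds 10%.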